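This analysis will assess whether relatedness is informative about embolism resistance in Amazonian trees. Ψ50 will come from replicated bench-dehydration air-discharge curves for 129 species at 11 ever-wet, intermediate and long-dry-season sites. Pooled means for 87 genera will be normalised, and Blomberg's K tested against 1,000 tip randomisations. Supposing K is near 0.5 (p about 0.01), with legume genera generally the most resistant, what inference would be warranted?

Blomberg's K compares resemblance among relatives with that expected under Brownian evolution, for which K is 1, while tip randomisation tests whether the resemblance exceeds chance. A K near 0.5 at p about 0.01 therefore indicates detectable signal, weaker than the Brownian expectation.

Sampling across climates could manufacture this pattern if related genera were measured at similar sites and growing conditions largely set their Ψ50. However, Ψ50 depends on wood and pit structure and usually shifts modestly within species, roughly tenths of a megapascal, against differences of megapascals among taxa. Site effects are thus unlikely to create the signal. If resistant lineages are concentrated in dry forests because they survive there, their resemblance is still real, and unrelated genera converging in those forests would tend to lower K.

We will conclude that embolism resistance shows moderate phylogenetic signal among the sampled genera, with legumes a comparatively resistant group. Relatedness would be informative about Ψ50, supporting approximate expectations for a genus while leaving substantial variation among close relatives.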